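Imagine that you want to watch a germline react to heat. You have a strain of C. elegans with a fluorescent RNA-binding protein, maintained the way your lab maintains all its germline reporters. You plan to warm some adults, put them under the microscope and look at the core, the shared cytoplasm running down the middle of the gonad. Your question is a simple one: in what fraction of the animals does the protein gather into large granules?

Raise the animals at 20°C from the moment they hatch. That choice can decide the whole result. Many labs grow germline reporters at 24 or 25°C to limit silencing, but a worm reared at 24°C rarely makes large core granules when you heat it. You go from a response in most animals to one in under a tenth.

Would your controls tell you? They would not. The oocytes still make granules, and the hsp-16.2 heat-shock reporter still switches on. You would conclude that the heating worked and that the core simply does not respond.

So choose a marker you can see at 20°C, such as TIAR-1 tagged at its own locus, or stain for CGH-1. Keep every group fed, write down the real incubator temperature, and do not trust a short cool spell to undo a warm upbringing.

Around two days after plating L1 larvae, pick mid-L4s and leave them at 20°C for 18 to 20 hours more. Seal their seeded plates and lower them into a 31°C water bath for three hours, keeping control plates at 20°C. Then image without delay, since four hours or so of recovery erases the granules.

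Sort the cores into those with large granules, small granules or none, using cutoffs from pilot pictures of stressed and unstressed worms grown at 20°C. The P granules around nuclei do not count, and oocytes get their own score. Large granules should appear in the great majority of heated cores and hardly any controls. If only oocytes respond, examine the rearing history before adding heat, and confirm that tiar-1 is intact.

Finally, this rests on limited evidence, and we do not know the mechanism. For another stress or tissue, compare both rearing temperatures yourself. And do not equate missing granules with missing protection, because warm-reared worms recover embryo viability about as well.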